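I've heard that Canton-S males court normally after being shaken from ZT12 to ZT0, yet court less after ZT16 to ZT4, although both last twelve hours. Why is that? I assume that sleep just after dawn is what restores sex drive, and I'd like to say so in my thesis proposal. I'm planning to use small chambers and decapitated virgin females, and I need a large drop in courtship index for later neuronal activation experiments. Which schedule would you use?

The pattern is real. The overnight window leaves courtship roughly intact, and the later one reduces it. Nobody knows why, though. Moving the window changes both the hours of deprivation and the hour of testing, so it doesn't establish a special role for dawn sleep. Present that as your hypothesis.

More is known about sixteen hours of shaking, which impairs courtship severely. The amount of shaking doesn't explain that deficit. Males given an equal total within eight hours lose less sleep, have no rebound and court much more, while the sixteen-hour males do rebound. The longer disturbance might also bring stress or fatigue, so a claim about sleep loss alone needs a second, non-mechanical way of keeping them awake.

For your large drop, use ZT12-ZT4 at about 15 seconds per minute. Run ZT20-ZT4 at 30 seconds per minute as the equal-shaking control, and keep a third set undisturbed. Track walking as well, since the deprived males move more slowly. Assay all three sets for ten minutes, starting about thirty minutes after ZT4.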